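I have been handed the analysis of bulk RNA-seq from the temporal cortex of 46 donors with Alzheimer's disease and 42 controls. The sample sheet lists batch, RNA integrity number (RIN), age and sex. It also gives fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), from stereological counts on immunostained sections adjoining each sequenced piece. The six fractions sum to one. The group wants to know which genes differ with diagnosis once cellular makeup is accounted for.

Do all six types deserve a place in this analysis? I would hesitate over OPCs if their values were expression scores built from BRETIGEA's markers. In aged human cortex, those genes barely correlate with one another, at around 0.1, so the score shifts depending on which ones are picked. I would then default to the other five types, confirming the choice with pairwise marker correlations and repeated random marker draws.

But these fractions came from counting stained cells. No marker list was used to infer them, so there is nothing to resample, and the OPC column is a measurement in its own right. I will use the table as supplied.

Because the fractions sum to one, one type has to serve as the reference. I will choose neurons and fit expression that has not already been corrected for covariates:

`~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

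Then I will report the diagnosis effects alongside those from a fit without cell fractions.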